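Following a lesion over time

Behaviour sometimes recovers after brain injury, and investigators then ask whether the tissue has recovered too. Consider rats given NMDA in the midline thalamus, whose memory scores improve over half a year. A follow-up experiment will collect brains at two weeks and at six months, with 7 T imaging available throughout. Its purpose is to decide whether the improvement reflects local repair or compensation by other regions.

Most people would first trace cresyl violet sections at low magnification and compare the two ages. This can create the appearance of repair. The dye colours glia as well as neurons, revealing only about half the damage, and the visible portion dwindles over months, probably as gliosis subsides.

NeuN marks neurons and gives a steadier boundary. Sample every fourth 40 µm section from a random start, enclose the zone lacking neurons together with its gliosis, and calculate volume as summed area × 0.16 mm. If the tissue has collapsed, compare spared volume against shams as well.

Serial imaging can mislead in a similar way. T2 hyperintensity is greatest one hour after infusion, at roughly five times the eventual lesion, and vanishes within a fortnight as oedema clears. Its proper use is to ensure that both groups contain real lesions. Scan at one hour and retain animals with a distinct bright region, since failed and vehicle infusions yield very little.

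The evidence is narrow and not consistent across laboratories. Validate the screening threshold locally and compare the stains on neighbouring sections before interpreting any change.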